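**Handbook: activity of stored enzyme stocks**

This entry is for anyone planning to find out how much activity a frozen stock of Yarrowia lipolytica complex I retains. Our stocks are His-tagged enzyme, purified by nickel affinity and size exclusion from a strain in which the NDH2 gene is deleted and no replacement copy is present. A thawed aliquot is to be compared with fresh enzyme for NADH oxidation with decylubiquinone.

1. Use ordinary NADH. Yarrowia preparations normally call for deamino-NADH because co-purified NDH2 gives a piericidin-insensitive rate that makes inactive complex I look active. Our strain makes no NDH2, so these stocks cannot contain it and NADH assays are valid.

2. Prepare 20 mM Tris-HCl (pH 7.5), 250 mM sucrose, 0.15% asolectin, 0.15% CHAPS and 200 µM decylubiquinone at 32 °C. The lipid supports the activity of the purified complex.

3. Add thawed or fresh enzyme to 0.5 µg/mL, with and without 1 µM piericidin A. The inhibited cuvette supplies the usual background.

4. Start with 200 µM NADH and follow 340 minus 380 nm, because this difference falls as NADH is oxidized.

5. Divide the decrease per minute by 4.81 mM⁻¹ cm⁻¹, the path length in cm and 0.0005 mg/mL. This gives µmol min⁻¹ mg⁻¹, so that batches can be compared.

6. Subtract each background, and record the thawed rate as a percentage of the fresh rate on the stock sheet.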